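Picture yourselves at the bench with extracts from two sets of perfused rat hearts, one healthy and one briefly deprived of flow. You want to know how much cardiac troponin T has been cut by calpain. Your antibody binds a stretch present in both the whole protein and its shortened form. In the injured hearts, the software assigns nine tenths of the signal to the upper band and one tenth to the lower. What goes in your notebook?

If you wrote "ten percent cleaved," you assumed that both kinds of molecule are equally bright. Imagine that the short one gives a ninth as much signal. That very blot would then mean half cleaved. Those numbers are only arithmetic, but unequal detection can happen with the epitope fully intact and the sample boiled in SDS. Our evidence is qualitative, from one protein, and the mechanism is unsettled. You have to check your own antibody.

So cut some purified troponin T with increasing doses of calpain, and identify the products by mass spectrometry. Put equal portions on two gels. Stain one with Coomassie and blot the other, staying in the linear range. For each band, stain divided by sequence mass gives approximate relative moles, and blot signal divided by those moles gives brightness per molecule.

Confirm those values with a separate digest added to denatured heart extract. Now divide each heart band by its own brightness, and only then take fractions. And if healthy hearts show no lower band? Ask how much of that particular fragment you had to add before you could see it.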